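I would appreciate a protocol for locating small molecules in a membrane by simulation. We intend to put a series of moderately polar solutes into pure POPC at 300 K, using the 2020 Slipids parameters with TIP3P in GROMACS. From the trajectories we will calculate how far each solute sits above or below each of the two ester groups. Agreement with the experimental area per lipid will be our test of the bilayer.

Your reference points are the two esters, and their positions depend on the Slipids version. For pure POPC at 300 K, the original places the sn-1 ester deeper, while the update puts them level. The update also has a severalfold larger sn-1 order error, including false splitting at C2 and C3, despite its better headgroup and glycerol order. Both give the same area, so your proposed test is blind to the difference.

Start by replacing the POPC parameters with the originals, which come closer to experiment for sn-1 order and bilayer thickness. Set rcoulomb and rvdw to 1.4 nm, and use the Verlet scheme, particle-mesh Ewald and dispersion corrections. After equilibration, measure the distance of each solute and each ester from the bilayer centre, and take differences within the same leaflet.

When you write up, disclose that this version is less accurate for headgroup and glycerol order and misdescribes g1 splitting. Add that neither version captures the splitting at sn-2 C2 and C3. How much the version affects the solutes' own depths remains an open question, so repeat key runs with both if you claim contact with one particular chain.

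Retaining the update requires a test beforehand:

1. Simulate a solute-free bilayer with each version for roughly 200 ns, changing nothing else.
2. For every C–H bond, calculate S = ⟨3cos²θ − 1⟩/2, where θ is its angle to the bilayer normal. Compare each segment with NMR at the same temperature.
3. Flag a mean absolute sn-1 error nearer 0.03 than 0.01, or a difference exceeding 0.02 between the hydrogens at sn-1 C2 or C3.
4. Flag matching mean ester depths too, remembering that the expected offset is inferred from structure rather than checked against measured depths.
5. Accept the update if it raises no flags, or the original if only that is clear. If neither is clear, review your topology, settings, sampling and analysis.

Unless the update passes that test, run the whole series with the original POPC.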